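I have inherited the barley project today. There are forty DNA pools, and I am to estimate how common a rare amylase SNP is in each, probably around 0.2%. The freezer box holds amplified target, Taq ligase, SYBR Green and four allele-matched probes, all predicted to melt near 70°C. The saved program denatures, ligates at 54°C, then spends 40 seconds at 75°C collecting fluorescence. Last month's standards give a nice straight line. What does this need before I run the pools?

Ordinarily I would tune only the 54°C step, but that overlooks the read. Ligase apparently keeps making false joins even 5–10°C above predicted probe melting temperatures, and those products amplify. Ten surplus seconds could roughly triple my detection and quantification limits, burying 0.2% in background.

So I will cut the read to the shortest our cycler handles reliably, and trim one probe per strand to melt at 65–67°C. The evidence for this is narrow, so I will run standards and wild-type replicates under both timings and see whether their separation widens.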